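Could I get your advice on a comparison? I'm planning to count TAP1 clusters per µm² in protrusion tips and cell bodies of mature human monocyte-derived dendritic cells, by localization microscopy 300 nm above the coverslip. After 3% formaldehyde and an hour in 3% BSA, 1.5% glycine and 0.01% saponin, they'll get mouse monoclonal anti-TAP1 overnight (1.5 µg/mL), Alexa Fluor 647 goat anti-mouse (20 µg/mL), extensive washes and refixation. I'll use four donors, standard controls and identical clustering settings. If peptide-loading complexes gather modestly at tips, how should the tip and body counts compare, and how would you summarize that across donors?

I'd expect modestly more clusters per µm² at tips than in cell bodies. Could antibody sticking in crowded tips produce the same pattern? It would have to survive blocking and extensive washing, favour tips, and pass your clustering threshold while staying absent from the isotype and secondary-only wells that I take your standard controls to include. That is unlikely, and those wells will show you the background in both regions.

I'd calculate a tip-to-body ratio for each cell, average the log ratios within each donor, and plot all four donor values with their geometric mean and confidence interval. Ratios consistently a little above one would indicate modest enrichment at tips.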